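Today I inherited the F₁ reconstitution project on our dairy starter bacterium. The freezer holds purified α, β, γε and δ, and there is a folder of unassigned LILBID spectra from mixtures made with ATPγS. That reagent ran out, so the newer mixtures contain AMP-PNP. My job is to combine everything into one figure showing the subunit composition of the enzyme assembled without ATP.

I should not pool these batches until I know that they end at the same complex. Entry of the third αβ pair seems unusually dependent on what occupies the nucleotide site. ATPγS may deliver α₃β₃γε while AMP-PNP delivers only α₂β₂γε, which is nearly a third lighter. Smaller intermediates would appear in both and make them look deceptively alike.

I will work out M(γε) + nM(αβ) for one, two and three pairs from our tagged constructs, mark charges one through five with and without ε, and note the highest rung in each file.

Experience elsewhere is mixed, so I need a direct check too. I will reorder ATPγS and run it beside AMP-PNP, ADP, ATP and a blank without nucleotide. The subunits go in at 3:3:1 α:β:γε, with 2 mM nucleotide and 2 mM MgCl₂, for one hour at 4 °C. Both additives stay in during measurement.

Unless ATP shows the full ring at the same settings, its absence elsewhere tells me nothing. For any mixture that falls short, I will run a sizing column and try δ, which appears to bind only complete rings. Each nucleotide gets its own panel.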